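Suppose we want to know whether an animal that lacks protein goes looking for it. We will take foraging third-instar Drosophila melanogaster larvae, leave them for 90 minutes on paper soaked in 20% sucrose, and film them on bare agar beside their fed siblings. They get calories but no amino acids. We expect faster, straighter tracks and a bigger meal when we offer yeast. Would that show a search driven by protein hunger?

It would not, because these larvae are also thirsty. They drink about twice as much as fed larvae, and 15 minutes on plain water brings their crawling back to about normal without any protein. Their yeast appetite is real, but it cannot tell you why they hurry.

Thirst is the likely reason. However, moving larvae to water also ends their sugar exposure and adds handling and time, so you need controls.

Split one sucrose-treated batch in two. Give half 15 minutes on water and half 15 minutes on fresh 20% sucrose, with the same brief rinses, and film both beside fed larvae handled equally. In other larvae, measure drinking and yeast intake with separate 15-minute dye assays.

Slowing only on water points to water balance or sugar load. Slowing in both halves points to handling or time. When neither slows, giving protein back is the next thing to try.

So build that water step into the experiment, report the faster crawling as likely to involve thirst, and present yeast appetite as a separate finding.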